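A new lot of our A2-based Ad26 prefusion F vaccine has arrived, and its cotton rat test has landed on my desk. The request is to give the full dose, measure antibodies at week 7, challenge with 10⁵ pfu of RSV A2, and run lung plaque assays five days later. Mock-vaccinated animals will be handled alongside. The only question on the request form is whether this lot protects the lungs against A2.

I expect the seropositive animals to have essentially no culturable lung virus, so I should ask whether that would hurt the study. It would if I were assessing enhanced respiratory disease, where the animals considered most informative have both antibodies and infected lungs. A2 almost never supplies those, even at a tenfold higher inoculum. For that job I would drop to about 2×10⁵ vaccine particles and challenge with RSV B Wash 18537.

But this request is only about protection against A2. Lungs without plaques would answer it directly, provided the mock-vaccinated animals are well infected. Lowering the dose would test a regimen nobody asked about, and switching strains would measure protection against a different virus.

What I need is ordinary care. I will randomize the animals, back-titrate the inoculum, process both groups together, and state the assay's detection limit. My report will give lung titers and the proportion of each group below that limit. I am booking the study as written, with the full dose and 10⁵ pfu of A2.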